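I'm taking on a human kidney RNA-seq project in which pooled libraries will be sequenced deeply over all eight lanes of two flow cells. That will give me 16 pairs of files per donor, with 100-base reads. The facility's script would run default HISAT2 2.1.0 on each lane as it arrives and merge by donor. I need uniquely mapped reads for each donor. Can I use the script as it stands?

The natural move is to check that every lane aligns well and then merge. But aligning lanes separately divides each donor's sample 16 ways, even though I never cut a file. That makes HISAT2 report some otherwise multimapped reads as unique. I should expect 1–2% more unique reads and up to about a tenth fewer secondary placements, with next to no movement in alignment rate and no assurance of better accuracy.

I'll take a representative donor and run all lanes through one process, twice to gauge noise, and then lane by lane. Version, index, options and threads per process will stay fixed. I'll compare unique reads, secondary placements, positions and, crucially, our final donor-level results. Noise-sized or unimportant differences mean the script can stay.

For anything bigger, I'll redo the comparison with `--no-temp-splicesite` and a shared file of trusted junctions, which is only a hoped-for fix. I'll also check spliced reads against the default combined run. If needed junctions vanish or a meaningful mismatch lingers, I'll wait for all 16 lanes and align them together on defaults.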